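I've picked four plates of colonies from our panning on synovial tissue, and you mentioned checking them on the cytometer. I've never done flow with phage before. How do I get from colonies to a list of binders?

You'll rescue phage from each colony, bind it to beads coated with synovial extract, and stain the bound phage. The cytometer reads the beads, since phage are too small. Assuming an ampicillin-resistant phagemid in TG1, allow about four days:

- Grow colonies overnight in 2xTY with 100 µg/mL ampicillin and 2% glucose. Freeze master plates in 15% glycerol.
- Subculture 1:100 into 500 µL in deep wells. At OD600 around 0.5, add M13KO7 at 10 to 20 per cell and leave for 45 minutes at 37°C.
- Pellet, resuspend in glucose-free medium with ampicillin and 50 µg/mL kanamycin, and shake overnight at 30°C. Spin and keep the supernatants.
- Meanwhile, couple extract in amine-free buffer to 3 to 5 µm magnetic carboxyl beads using EDC/NHS, at roughly 20 to 50 µg protein per mg. Make BSA control beads too.
- Block beads and phage separately in 2% milk, then mix about 50,000 beads with 100 µL phage for an hour.
- Either add anti-M13 (pVIII) straight into the mixture, or wash four times in PBS with 0.1% Tween first, as your pilot decides. Stain at 1 µg/mL for an hour, then with a PE secondary at about 1 to 2 µg/mL for 30 minutes, washing after each.
- Gate single beads by scatter and record median PE from at least 2,000 events.

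Before running all four plates, pilot both wash orders with a few clones, any known binder and an irrelevant phage, neat and at 1:10, 1:100 and 1:1,000. Concentrated phage is sticky, so high producers can look like binders. Leaving free phage in can keep background lower and less dependent on titre, probably by soaking up excess antibody, but it may not help with your beads and could dim positives. Choose the order with the flattest background that still shows binders, and the strongest phage concentration that leaves the irrelevant phage near baseline. Include that control, antibody-only beads and any known binder on every plate.

Shortlist clones at least two to three times above both irrelevant phage and their own BSA beads. Regrow, retest and sequence them, then confirm unique clones on synovial sections alongside another tissue.

If you panned on dissociated cells or want surface targets, stain cells on ice with a viability dye instead, because extraction can destroy membrane epitopes.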